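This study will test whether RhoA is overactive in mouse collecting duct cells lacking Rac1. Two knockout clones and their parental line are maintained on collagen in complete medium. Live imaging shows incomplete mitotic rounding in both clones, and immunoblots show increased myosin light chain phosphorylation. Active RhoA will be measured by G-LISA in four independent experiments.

The primary outcome will be the knockout-to-parental activity ratio in G2, because a rise limited to that phase can look normal in mixed cultures. Cells will receive 9 µM RO-3306 for 16–20 hours and be lysed without release, preventing unequal entry into mitosis. Asynchronous and double-thymidine cultures will provide parallel secondary comparisons. G2 samples must show comparable enrichment by DNA content and low phospho-histone H3. Ratios will be calculated at equal protein within each condition and experiment. An unchanged asynchronous ratio will not exclude overactivity. Since arrest may affect signaling, rescue by ROCK inhibition will be checked in unsynchronized divisions.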